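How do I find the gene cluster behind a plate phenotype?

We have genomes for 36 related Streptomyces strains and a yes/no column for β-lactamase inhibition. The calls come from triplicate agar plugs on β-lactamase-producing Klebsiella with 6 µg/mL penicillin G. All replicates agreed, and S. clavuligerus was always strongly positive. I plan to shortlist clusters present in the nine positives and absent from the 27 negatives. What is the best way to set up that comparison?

Best answer: Start by retesting the 27 negatives, because a single weak producer among them could make your filter discard the right cluster. At 6 µg/mL, modest inhibition can leave no zone, probably because the remaining enzyme still clears the penicillin. Agreeing triplicates and a powerful control say nothing about that detection limit.

Place day 7–8 soy agar plugs from all strains on matched lawns with 0, 6 and 60 µg/mL penicillin G. Verify even growth at 60 and no zones from uninoculated plugs. Then replace your column with four categories: penicillin-dependent at both doses, active only at 60, antibiotic activity without penicillin, and not detected.

Count the first two as producers once their methanol extracts inhibit nitrocefin hydrolysis relative to solvent alone. Leave the antibiotic group unresolved until tested the same way. Now rank clusters by association with production, allowing some carriers among the undetected strains, since clusters can be silent.

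How often the low dose misses producers is unknown. Your paired plates will show how much it matters for these strains.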